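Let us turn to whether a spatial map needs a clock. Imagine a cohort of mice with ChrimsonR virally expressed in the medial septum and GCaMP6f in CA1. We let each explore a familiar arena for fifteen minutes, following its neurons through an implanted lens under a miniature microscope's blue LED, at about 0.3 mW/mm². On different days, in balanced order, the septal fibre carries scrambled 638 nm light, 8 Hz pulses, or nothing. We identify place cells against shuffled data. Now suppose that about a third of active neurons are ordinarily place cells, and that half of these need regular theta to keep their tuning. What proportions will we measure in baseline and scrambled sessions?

Let's draw 300 active neurons on the board. Ordinarily 100 are place cells, and 50 of those need regular theta. If scrambling removes that rhythm and the cells keep firing, we have 50 place cells out of 300. Now we ask whether our apparatus would change either count.

The first concern is the blue LED. ChrimsonR absorbs some blue light, and septal axons carrying it reach the hippocampus beneath our lens. Could imaging disturb theta with the laser off? To erase our contrast, it would have to disrupt the rhythm nearly as well as deliberate scrambling does. But we are using only 0.3 mW/mm², far from the opsin's peak wavelength, whereas driving terminals usually takes pulses of roughly a few mW/mm² or more. Our light is also steady and reaches only a small part of the projection, leaving the septal pacemaker essentially unlit. Slight local depolarisation is plausible, but losing theta is unlikely. Comparing field potentials with the LED on and off would confirm this.

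The second concern is how we count. If cells that lost their tuning all fell silent, we would have 50 out of 250, or 20%, rather than 17%. If they stay active, a shuffle test at the 5% level would pass two or three of those 50 by chance. Neither effect comes close to hiding the drop. Fifteen minutes in a familiar arena should give adequate coverage, and GCaMP6f needn't resolve individual theta cycles to show us where a cell fires.

So, on our supposition, we should measure about one third of active neurons as place cells at baseline and about one sixth, roughly 17%, during scrambling. With regular 8 Hz pacing, we would expect the proportion to stay near one third.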